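Skimming, I'd have taken the many conformations assigned to high-speed atomic force images as proof of a flexible protein. But molecules move between scan lines, and templates that assume stillness accommodate the ragged outlines by choosing wrong shapes and tilts. The general point is that a false fixed assumption resurfaces in whatever can vary.

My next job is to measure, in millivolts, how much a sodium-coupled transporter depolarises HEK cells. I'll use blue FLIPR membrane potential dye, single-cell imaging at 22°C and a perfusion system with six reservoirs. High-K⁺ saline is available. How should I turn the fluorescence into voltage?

Whichever equation assigns voltages to K⁺ steps will be my template, and the dye's apparent charge, z, will bend as the tilts do. Goldman-Hodgkin-Katz with borrowed permeabilities can understate the steps, making the transporter look weak. Nernst overstates them unless K⁺ dominates the potential, which I can't presume even in HEK cells.

Unlike the microscopists, I can screen with one number. I'll substitute K⁺ for Na⁺ up to 120 mM, wait 30 seconds per step, and fit log fluorescence against log K⁺ above 10 mM, intercept free. That Nernst fit can agree with clamp to about 10%. Its slope, −z, should be near 0.7. At 1 or more, I'll suspect underestimated responses. Well below 0.6, they may be doubled or worse, and I'll verify electrically before converting anything.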